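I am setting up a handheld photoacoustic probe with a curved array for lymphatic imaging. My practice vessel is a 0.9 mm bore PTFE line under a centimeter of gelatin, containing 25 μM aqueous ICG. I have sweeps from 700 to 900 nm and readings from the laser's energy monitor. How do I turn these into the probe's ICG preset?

Most people would normalize by energy and save the curve. However, ICG clings to PTFE and seemingly aggregates, so you could save a wall spectrum with leveled bands, roughly 20 nm too red. Your shift may differ.

Embed matching lines of water and equally absorbing copper and nickel sulfate at the same depth. Check transverse images, since a bright rim on ICG alone indicates adsorption. Subtract background, average over each whole line, and scale every wavelength by copper's cuvette-to-photoacoustic ratio. Should nickel recover its cuvette shape while ICG stays shifted, withhold the preset and test another vessel material.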